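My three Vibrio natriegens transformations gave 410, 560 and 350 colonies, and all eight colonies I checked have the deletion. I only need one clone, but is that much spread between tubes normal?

Yes, that's normal. Your counts span only 1.6-fold, and differences of twofold or so are routine from small variations in cell density, mixing and plating. With eight out of eight correct, there's no reason to repeat anything.

Restreak two clones and repeat the PCR on a single colony of each, checking that no wild-type band remains. Cure any helper plasmid you no longer need, freeze both in about 20% glycerol at −80 °C, and carry on with one. Make the stocks promptly, because V. natriegens survives poorly on refrigerated plates.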